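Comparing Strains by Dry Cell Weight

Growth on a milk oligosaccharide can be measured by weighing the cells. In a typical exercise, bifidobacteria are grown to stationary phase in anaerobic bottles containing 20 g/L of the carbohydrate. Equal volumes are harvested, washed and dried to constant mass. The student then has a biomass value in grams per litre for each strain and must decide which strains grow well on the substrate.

Before ranking them, prepare bottles at 2, 4, 6, 8, 10, 15 and 20 g/L, with identical inoculum and medium strength. Harvest after about 72 hours, subtract the no-sugar biomass, and compare strains at their peaks, stating each concentration. This is necessary because additional oligosaccharide can reduce the final crop of cells. At 20 g/L, a strain may produce little more than half its maximum, however accurately it is weighed. Such a decline is not established for most strains or sugars, and the series shows whether it affects yours.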